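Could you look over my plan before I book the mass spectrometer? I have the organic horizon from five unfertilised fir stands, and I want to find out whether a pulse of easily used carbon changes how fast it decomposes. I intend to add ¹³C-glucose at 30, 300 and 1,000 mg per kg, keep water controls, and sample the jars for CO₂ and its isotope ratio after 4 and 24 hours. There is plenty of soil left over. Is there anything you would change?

Add a parallel ¹⁵N pool dilution assay, and judge decomposition from gross nitrogen mineralisation and native respiration together. Microbes offered glucose may burn it in place of soil carbon while attacking organic matter for its nitrogen. Native CO₂ can then drop even as ammonium production multiplies, so your present design could point in the wrong direction. Ordinary ammonium measurements would miss this because the microbes take up what is released.

1. For each stand and treatment, including water, prepare one gas jar and three extraction jars at equal moisture.
2. Treat and sample the gas jars as planned.
3. Give the extraction jars their glucose or water plus 99 atom% ¹⁵NH₄Cl at about 3 mg N per kg. Mix thoroughly. Extra nitrogen can weaken the response, so keep the addition small.
4. Extract one set immediately, another at 4 hours and the last at 24 hours. Shake 10 g of soil with 50 mL of 1 M KCl for an hour, then filter.
5. Use MgO to diffuse the ammonium onto acid traps for about three days. Determine ammonium-N per soil mass, M, and its ¹⁵N atom% excess, E.
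6. Over time t, gross mineralisation is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). If M stays level, use (M/t) × ln(E₀/Eₜ).
7. With A as atom% ¹³C, native CO₂ is total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).
8. Subtract the water control from each flux and report both differences.

If they share a sign, your claim of faster or slower decomposition is stronger. If respiration falls while mineralisation rises, report decoupling and do not say that decomposition slowed. The extra ammonium suggests acceleration, although microbial turnover or selective use of nitrogen-rich compounds could also supply it.

Pilot your top dose, and shorten the interval if ammonium becomes too scarce to measure. The equation assumes steady rates and no return of immobilised label, so stay within a day and compare the two intervals. Evidence for this behaviour covers little ground, and your dose series will show whether it applies under fir.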